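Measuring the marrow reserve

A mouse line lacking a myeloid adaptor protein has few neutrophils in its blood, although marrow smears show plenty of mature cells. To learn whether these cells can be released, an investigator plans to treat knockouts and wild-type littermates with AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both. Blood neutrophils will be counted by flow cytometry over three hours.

The first decision is the injection schedule. Because AMD3100 weakens retention and CXCL1 drives egress, giving them together seems logical. At these doses, however, simultaneous injection can rapidly kill mice, including wild types. The same amounts have been tolerated when separated.

Give AMD3100, wait 20 minutes, and then inject CXCL1 intravenously. Never premix them or give them back to back. Match the schedule with vehicle in the other groups, and define time zero.

The evidence for lethality is thin and laboratories' results are mixed, so check the schedule in a few animals by your intended routes. Agree on humane endpoints, watch continuously after CXCL1, and stop to reconsider dose, route and interval if distress appears.

Sample before dosing and at one, two and three hours. Report each absolute count and its ratio to that animal's baseline. In normal mice, the staggered pair is roughly additive, giving about 10 to 14 times baseline, at most about twice either agent alone. Knockouts with excessive retention may show much larger ratios from their low baselines.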